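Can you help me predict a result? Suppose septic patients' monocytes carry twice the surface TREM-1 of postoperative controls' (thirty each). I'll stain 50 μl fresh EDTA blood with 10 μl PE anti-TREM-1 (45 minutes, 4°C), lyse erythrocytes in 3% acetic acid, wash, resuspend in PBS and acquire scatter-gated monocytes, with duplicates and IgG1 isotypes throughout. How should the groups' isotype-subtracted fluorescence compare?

If this experiment missed a real twofold difference despite tight duplicates and clean isotypes, I would look for something that removes specific signal from every tube after staining. Duplicates would share that loss, and the isotype is supposed to be dim anyway.

That points to the lysis. Monocyte activation could alter surface TREM-1, but brief handling of cold, already stained cells leaves little opportunity for enough trafficking or enzymatic shedding to erase a twofold difference. The acidity matters much more. Three percent acetic acid is about 0.5 M, with a pH near 2.5, and in the usual large excess over blood it will stay at roughly pH 3. Such conditions are used deliberately to strip antibodies from cells. They also denature phycoerythrin, so even antibody that stays bound should lose most of its fluorescence, which PBS will not reliably restore.

The acid also damages leukocyte membranes and cytoplasm. That is acceptable for counting nuclei in a chamber, but it changes scatter enough that your gate may no longer identify monocytes.

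I would therefore expect isotype-subtracted fluorescence near zero in both groups, with any residual ratio uninterpretable, instead of a twofold higher septic signal. Replace the acid with ammonium chloride lysis or a commercial cytometry lysing reagent, ideally adding CD14 to identify monocytes. Before recruiting, split one stained sample between the two lysis methods to confirm that the replacement preserves a clear TREM-1 signal. With that change and saturating antibody, you should recover roughly the twofold difference.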